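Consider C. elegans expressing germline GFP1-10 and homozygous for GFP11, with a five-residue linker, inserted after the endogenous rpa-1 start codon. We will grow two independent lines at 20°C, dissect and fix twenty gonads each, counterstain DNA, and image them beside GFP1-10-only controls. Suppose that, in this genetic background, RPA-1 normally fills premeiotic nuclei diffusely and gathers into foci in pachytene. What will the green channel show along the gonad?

RPA-1 works in the nucleus, while GFP1-10 is made separately in the cytoplasm, so the two fragments have to meet before anything glows. That is a small obstacle here. RPA-1 is itself translated in the cytoplasm, and GFP1-10, at roughly 24 kDa, is small enough to pass through nuclear pores. Once joined, the fragments essentially stay together. Assembly and chromophore maturation take roughly an hour or a few, whereas germ nuclei spend days travelling along the gonad, so labelled protein has ample time to accumulate.

The green channel should therefore follow the normal distribution of RPA-1. Premeiotic nuclei at the distal end will show a diffuse nucleoplasmic glow, and pachytene nuclei will show discrete foci on the counterstained chromosomes, probably over some remaining nuclear haze. With one fluorophore at most per RPA-1 molecule, brightness will be modest. Both lines should give the same pattern. The GFP1-10-only gonads will show just faint autofluorescence, because that fragment cannot efficiently form a chromophore alone.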